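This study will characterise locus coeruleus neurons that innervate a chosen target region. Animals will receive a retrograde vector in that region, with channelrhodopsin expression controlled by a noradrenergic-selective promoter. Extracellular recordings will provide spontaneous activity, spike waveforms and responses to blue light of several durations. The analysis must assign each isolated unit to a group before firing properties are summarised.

Classification will depend on firing during twenty 1 s pulses. A unit will be tagged if its counts consistently exceed those in the preceding second (paired permutation test, p < 0.01) and its waveform is preserved. Unaffected or suppressed units will be untagged, provided nearby responses confirm illumination. Only poor isolation, inconsistent responses or uncertain light delivery will justify an ambiguous label. Settings will be fixed after piloting.

Units that require 0.1–1 s of light will retain full tagged status, with latency and jitter reported descriptively. Timing in these slowly charging neurons depends largely on photocurrent, so a short-pulse criterion would favour high expression and omit perhaps a third to a half of excited units. Indirect excitation is unlikely, since activation of the labelled population appears to inhibit untransduced cells nearby.

This assumption rests on slice evidence, and laboratories have not all found the same. We will check it by collision testing a subset that includes slow responders, verifying confinement to dopamine β-hydroxylase-positive cells, and recording from opsin-free controls. Untagged units will not be presumed to lack the projection.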